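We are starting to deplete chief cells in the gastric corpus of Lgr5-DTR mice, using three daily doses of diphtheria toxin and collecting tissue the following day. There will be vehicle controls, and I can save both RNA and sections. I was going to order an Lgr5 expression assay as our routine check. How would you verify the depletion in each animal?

Count chief cells by staining for gastric intrinsic factor (GIF). Using vertical glands from matched corpus regions, calculate depletion as 1 − (GIF+ cells per gland ÷ vehicle mean). Look for near-total loss at the base, and confirm by histology that the cells are absent.

Lgr5 may not decline at all on this schedule, apparently because surviving gland and isthmus cells increase their expression. Both qPCR and in situ hybridization could therefore make a success look like a failure. Findings are sparse and mixed across labs, so test Lgr5 against GIF in your first cohort.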